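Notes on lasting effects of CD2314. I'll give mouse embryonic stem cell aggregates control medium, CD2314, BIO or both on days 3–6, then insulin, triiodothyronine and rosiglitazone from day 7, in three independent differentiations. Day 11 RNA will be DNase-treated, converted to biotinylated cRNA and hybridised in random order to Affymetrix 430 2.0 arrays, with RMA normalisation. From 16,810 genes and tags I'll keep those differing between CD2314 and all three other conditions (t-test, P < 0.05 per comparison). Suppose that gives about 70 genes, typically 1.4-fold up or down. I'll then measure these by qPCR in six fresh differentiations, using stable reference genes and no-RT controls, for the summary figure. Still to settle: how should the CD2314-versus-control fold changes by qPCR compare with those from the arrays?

All three comparisons share the same three CD2314 samples, so they are not independent filters. A gene that happens to read high in those samples tends to beat every other condition at once. Multiplying 16,810 by 0.05 cubed suggests only about two false positives, but allowing for the shared group raises that to several dozen as a rough estimate. A list of 70 is therefore not far above what chance could supply.

The fold changes are biased too. With three replicates, genes pass most easily when noise has exaggerated their differences, so even real responders will tend to be overestimated. Random hybridisation order and RMA do not remove this selection effect, and the fresh differentiations will not repeat the same noise.

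I should therefore expect the qPCR changes to be smaller overall, with many genes near 1.0 and some reversing direction. Arrays can compress ratios, so a few true targets may match or exceed their array values, but that cannot rescue genes selected by chance. Shrinkage would not mean that the qPCR had failed.

Before ordering primers, I'll run a moderated analysis with false discovery rate control and repeat the filter with shuffled labels to gauge the chance yield. The summary figure will show every gene tested, using the qPCR estimates and confidence intervals as the effect sizes. Only genes that replicate after correction for multiple testing will count as lasting CD2314 responses.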